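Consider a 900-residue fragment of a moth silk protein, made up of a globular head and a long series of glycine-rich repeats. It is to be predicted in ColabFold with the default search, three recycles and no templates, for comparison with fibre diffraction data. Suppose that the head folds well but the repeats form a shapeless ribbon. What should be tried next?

The disappointing region is also the compositionally simple one. Database searches can leave such regions almost unmatched, probably because they suppress biased hits, and prediction suffers where aligned sequences are lacking.

Here MMseqs2 may have supplied relatives for the head alone. More recycles would reuse that poor input, while trimming the ribbon would discard the region most relevant to the diffraction.

The next step is to count non-gap sequences at each residue. If the repeats are shallow, search the unmasked fragment with Jackhmmer against UniRef90, small BFD and MGnify, starting at 50% coverage and 20% identity. On limited evidence, this can yield hundreds of times more sequences and a consistent fold. Verify the added depth and predict five models with eight ensemble passes. Retain a recurring topology as a hypothesis even at a pLDDT near 50, and test its simulated diffraction against the measured pattern.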